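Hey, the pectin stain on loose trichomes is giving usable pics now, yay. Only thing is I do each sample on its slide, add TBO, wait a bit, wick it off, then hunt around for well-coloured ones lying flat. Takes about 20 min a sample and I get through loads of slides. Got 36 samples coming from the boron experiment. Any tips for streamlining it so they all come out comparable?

Stain them in batches in little mesh baskets, and only use slides for imaging. Put each sample in a labelled 40 to 70 µm cell strainer in a six-well plate, then move the strainers through TBO and two rinses. That makes six runs of six.

Having to hunt for colour may mean your stain is too short. Unfixed Arabidopsis trichomes colour in 5 minutes after vortexing but need about an hour after gentle stirring, probably because damage lets dye in. Release all samples identically, try 5, 30, 60 and 120 minutes on spare control and treated material, and pick one time where the stained fraction has levelled off in both.

Make one bottle of stain for everything, using fresh portions each run. Keep your current recipe, or try 0.05% in acetate buffer at pH 4.4, with two 30-second rinses. Stagger the baskets by 30 seconds, spread the boron treatments across runs, and include some of one pooled control each time.

Transfer a concentrated drop with a cut tip and add a coverslip to help them lie flat. Two or three small coverslips fit on a slide. Image each run promptly, while the next stains if time allows, with exposure, lamp and white balance locked.

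The big change is to stop choosing well-coloured ones, because boron could affect the staining and you'd be selecting that difference away. Code the samples, scan a fixed path, and photograph the first 20 intact, flat trichomes whatever their colour, averaging per sample. TBO isn't specific for pectin, so back up any difference with ruthenium red.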